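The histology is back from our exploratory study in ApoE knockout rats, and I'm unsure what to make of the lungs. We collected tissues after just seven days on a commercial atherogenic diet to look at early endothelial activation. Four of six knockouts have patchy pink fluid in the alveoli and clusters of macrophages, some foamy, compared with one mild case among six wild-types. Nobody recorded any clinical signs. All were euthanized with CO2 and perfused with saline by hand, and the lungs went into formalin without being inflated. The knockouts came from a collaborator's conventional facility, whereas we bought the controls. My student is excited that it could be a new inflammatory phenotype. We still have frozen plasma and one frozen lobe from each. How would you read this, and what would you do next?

My first concern is early lung injury from the diet. Knockouts clear lipid poorly, and a Paigen formula (about 21% fat, 1.25% cholesterol and 0.5% cholate) can kill them suddenly within two weeks, apparently through pulmonary edema with macrophage accumulation, while wild-types stay well. This varies between labs, so check it in your rats. Return any knockouts still on the diet to chow, involve your veterinarian and check breathing twice daily, euthanizing if it is labored.

I wouldn't call this a phenotype yet. Four of six versus one of six gives a Fisher's exact p of about 0.24, and genotype is completely confounded with source.

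The fluid could also be a collection artifact. CO2 causes alveolar edema and hemorrhage, hand perfusion can force fluid into airspaces, and collapsed lung looks falsely cellular. Foamy macrophages take longer than that to form, however. Small clusters are common background in rats, but an excess could reflect infection from the conventional colony, particularly Pneumocystis carinii or Mycoplasma pulmonis. ApoE loss also impairs macrophage cholesterol export.

Start with the diet sheet and the plasma. Look for creaminess, mix the plasma well, and measure triglycerides and cholesterol at several dilutions. Split each lobe while still frozen, sending part for a rat respiratory PCR panel and cryosectioning the rest for Oil Red O. Request the collaborator's health reports, use spare plasma for serology, and have a veterinary pathologist score the slides blind.

Lymphoid cuffs around airways or vessels with positive PCR would favor infection. Lipid confined to macrophages suggests storage, which needn't mean inflammation. Lipid plugging small vessels, perhaps visible as round empty spaces in your paraffin sections, would suggest early lipid embolism, but its absence doesn't clear the diet, since knockouts can develop severe edema without blocked vessels.

If the finding still looks interesting, compare littermates of both genotypes on chow and a cholate-free Western diet, starting with about eight per group. Pilot even that diet for survival in a few knockouts for at least four weeks first. Use pentobarbital overdose and exsanguination, tie off one unperfused lobe for wet-to-dry weight, and inflate the rest with formalin at 20 to 25 cm of water. A difference that survives that design would deserve your student's excitement.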